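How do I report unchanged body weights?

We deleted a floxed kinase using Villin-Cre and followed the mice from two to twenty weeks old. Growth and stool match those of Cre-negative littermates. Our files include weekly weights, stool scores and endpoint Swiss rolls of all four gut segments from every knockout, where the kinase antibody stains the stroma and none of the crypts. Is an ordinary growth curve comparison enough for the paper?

Yes. A healthy conditional knockout can mislead when the driver skips patches of crypts, whose normal offspring may cover for the mutant tissue. Evidence for that masking is mixed across labs, so each cross needs checking by protein staining. Your rolls already provide that check, with negative crypts throughout and stroma proving that the stain worked. You have no reason to change drivers.

Fit your usual repeated-measures model, accounting for sex and litter. Give the genotype difference with its confidence interval, show the staining, and report no detectable effect under your conditions.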